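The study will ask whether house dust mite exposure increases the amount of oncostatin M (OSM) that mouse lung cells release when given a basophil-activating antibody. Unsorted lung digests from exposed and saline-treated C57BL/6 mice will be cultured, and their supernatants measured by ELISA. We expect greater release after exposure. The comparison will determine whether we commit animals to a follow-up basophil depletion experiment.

We will stimulate with the anti-FcεRIα antibody MAR-1 at 1 µg/mL, which works in both naive and mite-exposed lung digests. Ba13, the familiar anti-CD200R3 alternative, leaves OSM, IL-4 and LIF at control levels in naive digests at that dose. Relying on it could hide a real response and misdirect the follow-up.

**Setup check.** Laboratories differ in their findings, so one of our digests will receive MAR-1 at 1 µg/mL, Ba13 at 1 µg/mL and a higher dose, and matched isotypes in separate wells. We will read IL-4 and OSM at 3 hours. Ba13 will count as usable if either dose raises both. Failure of both antibodies will prompt checks of basophil numbers, viability and ELISA performance.

**Samples.** Lungs will be perfused, minced and digested for 45 minutes at 37°C in supplemented DMEM with collagenase IV at 1.6 mg/mL and DNase I at 100 µg/mL, with passage through an 18-gauge needle at minute 30. After 70 µm filtration and red cell lysis, flow cytometry will enumerate basophils and other FcεRIα-positive cells, including mast cells. Cultures will contain one million cells in 200 µL of DMEM with serum, in 96-well plates.

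**Measurements.** Every mouse will contribute MAR-1, isotype and unstimulated wells, because mite exposure can raise basal OSM and a shared baseline could make that rise look like induced release. Supernatants will be taken at 3 hours to keep background low. IL-4 above isotype will indicate activation.

**Analysis.** The outcome for each mouse will be its mean OSM with MAR-1 minus its mean OSM with isotype. We will estimate the difference between groups with a 95% confidence interval, treating the mouse as the unit. Basal OSM and cell counts will be reported separately. Release will be ascribed to the whole digest, since cells besides basophils may contribute.

**Decision.** We will proceed to depletion if induced OSM is greater after exposure and the interval excludes zero.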